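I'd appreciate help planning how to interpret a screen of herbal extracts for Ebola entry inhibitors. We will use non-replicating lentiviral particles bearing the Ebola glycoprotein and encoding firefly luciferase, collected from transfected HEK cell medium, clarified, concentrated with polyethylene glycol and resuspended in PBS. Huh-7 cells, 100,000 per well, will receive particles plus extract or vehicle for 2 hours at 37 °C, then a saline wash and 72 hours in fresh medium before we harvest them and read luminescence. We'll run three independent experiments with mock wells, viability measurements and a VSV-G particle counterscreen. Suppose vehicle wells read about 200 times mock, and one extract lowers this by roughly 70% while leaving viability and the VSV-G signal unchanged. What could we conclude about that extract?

We're relying on light reflecting luciferase newly made after entry, which is easiest to assume with clean particles and pure compounds. Here we have a PEG precipitate and crude extracts, so let's check both.

PEG can bring down vesicles and protein from producer cells, including luciferase, and mock wells wouldn't reveal that. To distort a 70% drop, though, carried-over enzyme would have to supply a sizeable share of a signal 200 times mock. We wash after two hours and then wait 72, while firefly luciferase has a half-life of a few hours in cells. Even allowing a generous six hours gives us twelve half-lives, or roughly a 4,000-fold loss on top of the wash. Meanwhile, transduced cells keep making enzyme, so carryover should be negligible.

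Extracts can also contain pigments, luciferase inhibitors and tannins that damage particles indiscriminately. But the extract is removed three days before reading, and the VSV-G particles share the same core, reporter and cells. Provided that their signal is in the linear range, quenching, general particle damage or inhibition of reverse transcription or integration should lower it too. Unchanged viability also argues against cell loss.

We can therefore conclude that the extract selectively inhibits Ebola glycoprotein-mediated entry in this system, by about 70% at the tested concentration. We can't yet say whether it acts on the glycoprotein or on a host step that VSV-G doesn't need, such as cathepsin processing or NPC1 binding, or whether it inhibits authentic virus. It is a sound hit to take into dose-response testing and fractionation.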